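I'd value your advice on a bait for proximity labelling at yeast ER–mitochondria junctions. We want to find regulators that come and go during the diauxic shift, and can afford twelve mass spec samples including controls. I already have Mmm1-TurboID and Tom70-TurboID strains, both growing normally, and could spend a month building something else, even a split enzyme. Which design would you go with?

I would use Mmm1-TurboID as the bait, provided it passes a localisation check, and Tom70-TurboID as the spatial reference, each before and during the shift, in biological triplicate. That makes twelve samples. Mmm1 concentrates at junctions, while Tom70 reports on the whole mitochondrial surface, which changes greatly as cells begin respiring. I would skip the split enzyme, because its weaker activity needs longer labelling and its reassembly may stabilise the contacts you want to watch changing.

Spend the month on pilots, building Mdm34-TurboID alongside as a fallback. Confirm that both enzymes are on the cytosolic C termini, that both strains grow on glycerol, and that the Mmm1 fusion still forms puncta. C-terminally tagged Mmm1 can form occasional foci away from mitochondria without its ERMES partners, even when growth is normal, and Tom70 would not correct for labelling there. Your fusion may or may not do this, so immunostain it against Mdm34 and a mitochondrial marker in both phases.

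Try 50 µM biotin for 15, 30 and 60 minutes, and take the shortest pulse giving a clear increase on a streptavidin blot in both phases. TurboID also uses the biotin in ordinary medium, so use defined medium with the lowest level that supports a normal shift, or old labelling will mask departures.

Time the harvests by measured glucose, taking one in early log phase and one an hour or two after exhaustion. Start with roughly 100 to 200 OD units each, lyse under denaturing conditions, and remove free biotin before streptavidin capture. Run all twelve together by TMT or DIA, and save some input lysate.

Look for proteins whose Mmm1 to Tom70 ratio changes between phases, after normalising for overall labelling by each bait. Mdm12, Mdm34 and Gem1 are your positive controls, while naturally biotinylated proteins such as Acc1, Pyc1 and Arc1 will be abundant background. The main weakness is that general ER proteins will also favour Mmm1, so tag your best candidates and image them against Mdm34 or Mdm12 through the shift.

If the pilot shows much of the Mmm1 fusion spread through the ER, or stray foci that are frequent or change between phases, use Mdm34-TurboID instead, which shares a membrane with your reference. A split enzyme becomes worth the effort mainly if you want junctions that lack ERMES.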